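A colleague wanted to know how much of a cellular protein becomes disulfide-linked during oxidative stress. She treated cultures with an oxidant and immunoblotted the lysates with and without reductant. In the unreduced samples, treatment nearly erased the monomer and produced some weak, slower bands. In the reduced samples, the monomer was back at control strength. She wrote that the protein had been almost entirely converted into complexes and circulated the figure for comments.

The figure supports a reductant-reversible loss of monomer immunoreactivity, accompanied by larger species. It does not establish how much protein those species contain.

The upper bands gained far less signal than the monomer lost. Most of the protein might therefore remain at its normal position, carrying a reversible modification that prevents detection. Her reduced samples cannot exclude this, since reductant would remove such a modification while also breaking up complexes. Nor would comparing upper and lower bands help, as that assumes they are equally visible.

She needs to apply the reductant after the species have been separated, which a diagonal gel allows:

1. Alkylate free thiols before lysis, for example for five minutes with 100 mM N-ethylmaleimide (NEM).
2. Resolve stressed and control samples slowly in paired non-reducing lanes, with ladder mixed in to locate the diagonal later. Immunoblot one lane from each pair.
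3. Slice out the partner lanes and reduce them. A starting condition is 15 minutes at 65 °C in 500 mM DTT, titrated until signal recovery levels off.
4. Set each slice across another gel under reducing buffer, then run and immunoblot it.
5. Quantify the diagonal monomer spot as D and all spots level with it that derive from larger species as C, keeping signals unsaturated and on a shared scale.
6. Estimate the complexed share as C/(C + D). Any fractional monomer loss beyond that share roughly represents undetected monomer, assuming the control was wholly monomeric and detectable.

She should also verify unchanged totals in reduced lysates, look for dimeric peroxiredoxin 1 falling below the diagonal, and test whether NEM dims the signal in reduced samples.

Poor gel entry by big complexes makes this semiquantitative. The masking explanation also rests on qualitative observations of just one protein. A strong diagonal spot where her direct blot was nearly blank would support it here, whereas dominant off-diagonal spots would support her original conclusion.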